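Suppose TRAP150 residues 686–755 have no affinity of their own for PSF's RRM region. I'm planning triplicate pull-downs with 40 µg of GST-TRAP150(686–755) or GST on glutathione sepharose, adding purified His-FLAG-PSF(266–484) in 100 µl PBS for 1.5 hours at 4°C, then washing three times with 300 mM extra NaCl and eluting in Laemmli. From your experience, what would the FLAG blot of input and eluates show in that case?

The first thing I notice is that your bait is mostly tag. GST is about 26 kDa and the 70 TRAP150 residues add roughly 8 kDa, so about three quarters of the fusion is GST. Could that capture PSF and make an inert fragment look like a binder?

For that to happen, PSF would need to stick to GST or the resin well enough to survive the washes. But your control presents the same GST on the same beads. At 40 µg each, you have roughly 1.5 nmol of GST against 1.2 nmol of fusion, so the control actually carries slightly more tag. Any binding to GST would therefore appear at least as strongly in that lane. A signal specific to the fusion would need some new binding surface created by joining the two, and there is no particular reason to expect one. GST dimerization can strengthen a weak interaction by presenting two copies of a fragment, but under your assumption there is no affinity to strengthen. So the tag doesn't change my prediction.

That leaves ordinary carryover. Three washes should dilute the free PSF by a thousandfold or more, and the extra 300 mM NaCl brings you to roughly 450 mM salt, which discourages weak electrostatic sticking. With purified proteins, there is also little available to bridge the two.

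I would expect a clear FLAG band in the input at roughly 27–30 kDa, corresponding to the 219 PSF residues plus tags, and blank or nearly blank eluate lanes for both GST and GST-TRAP150(686–755) in all three replicates. A long exposure might reveal a faint trace in both, with no reproducible enrichment on the fusion. Laemmli buffer will release the baits too, so Ponceau staining should show heavy bands near 26 and 34 kDa, confirming that the beads were loaded even though they retained essentially no PSF.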